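## An empty vector can hide a biofilm phenotype

In crystal violet complementation assays, equal whole-well totals for empty-vector wild type and mutant are unsafe evidence of no phenotype. In static Shewanella cultures, an empty plasmid raises baseline biofilm enough to hide a roughly twofold, reductase-dependent response to the anaerobic electron acceptor DMSO.

Judged by eye, the extra biofilm induced by DMSO forms on the well bottom, while plasmid carriers build a heavy ring at the air–liquid interface.

## What to do

Run plasmid-free wild type and mutant alongside the empty-vector and complemented strains, each with and without acceptor. The plasmid-free pair reveals the hidden response whatever causes the masking, although it does not repair the complementation comparison.

Workable conditions are 200 µl static Marine Broth cultures in 96-well plates at 30 °C for 24 h, with 35 mM DMSO or sodium nitrate. Stain adherent cells with 0.2% (w/v) crystal violet. Inspect and photograph bottoms and rings separately, using strip plates to view the walls. Then dissolve the dye in 30% (v/v) acetic acid and read OD590. Inspection can suggest a difference that totals miss, but gives no effect size.

## Why totals can mislead

Dissolving a whole well sums every region, and a large constant background pulls fold changes toward one. A likely explanation is therefore that the ring swamps a persisting bottom response. Alternatively, the plasmid, or the antibiotic or inducer used with it, may weaken the response itself, in which case measuring the bottom would not recover the full effect. Why the vector raises biofilm is unknown.

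## Check your system

Compare the plasmid-free and empty-vector pairs, and use totals if the vector changes nothing. If the ring grows but the bottom difference persists, first try extracting and quantifying the bottom separately, an untested approach; if that difference also fades, test the additives or change the complementation system.

## Where it applies

Masking occurs in Shewanella algae CECT 5071 carrying pSRK-Km, with DMSO in static Marine Broth. Totals still detect the larger nitrate response and the increase in an overexpressing complemented strain. The DMSO response itself varies among isolates. Masking is untested with other strains, vectors and media, so assume neither that your vector is neutral nor that it interferes.

By default, include plasmid-free controls and inspect the bottom and ring separately before dissolving the stain.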